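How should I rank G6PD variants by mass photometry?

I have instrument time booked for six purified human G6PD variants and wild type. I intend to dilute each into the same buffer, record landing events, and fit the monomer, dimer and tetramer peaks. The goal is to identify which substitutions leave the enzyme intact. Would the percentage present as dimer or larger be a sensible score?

Keep the species separate, because that score would count a defective dimer as a success. Some severe G6PD variants make dimers yet have little or no activity and show no tetramer by size exclusion. On partially native gels they even look better assembled than wild type, persisting as a slow dimer while wild type runs mainly as monomer. Not every lab gets that gel result, and it may not carry over to your instrument. Still, a mass measurement cannot distinguish working and defective dimers of equal mass.

First, add a known Class I variant to your panel. Measure specific activity on the very stocks you will use for photometry.

Second, calibrate with mass standards and match protein concentration, buffer, NADP+ content and time after dilution. Collect at least three repeats.

Third, convert the monomer, dimer and tetramer counts, M, D and T, into subunit fractions. With S = M + 2D + 4T, these are M/S, 2D/S and 4T/S. See which, if any, reliably separates your severe control from wild type. Don't count on monomer doing so, since a slow-dimer mutant can match wild-type monomer levels on a sizing column in phosphate at pH 8.0. Missing tetramer is worth looking for, provided wild type retains some at your dilution.

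Fourth, if you want a gel comparison, incubate 850 nM protein for 30 minutes at 23 °C in 50 mM Tris (pH 7.4) with 150 mM NaCl. Mix with SDS-free, reductant-free Laemmli buffer, run it straight away, unboiled, on an SDS gel, and blot. Measure monomer and each dimer-region band in triplicate. Use extra slow dimer as a warning only if your severe control consistently gains it and loses monomer.

Drop the pooled score and rank your six by activity, calling one intact only when its thermostability also matches wild type.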